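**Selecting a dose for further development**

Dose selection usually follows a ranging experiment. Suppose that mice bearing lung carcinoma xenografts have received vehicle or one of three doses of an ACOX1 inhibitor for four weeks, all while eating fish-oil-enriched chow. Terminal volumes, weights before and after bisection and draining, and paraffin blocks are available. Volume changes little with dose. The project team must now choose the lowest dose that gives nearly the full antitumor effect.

Build the dose-response curve from viable cancer burden. With this diet, ACOX1 inhibition may remove cancer cells while fluid, dead tissue and possibly stroma preserve volume. A flat size curve could therefore lead the team to reject an active dose.

Cut complete cross-sections at three or more evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, and map necrosis on neighboring H&E slides. Analyze entire sections blind at fixed thresholds, retaining torn ones, because selecting intact tissue can erase the response. Measure the area of keratin-positive cells with intact nuclei, outside necrosis and skin. For each mouse, calculate:

Burden = drained weight × viable cancer-cell area / total tissue area.

The denominator includes stroma and necrosis but omits tears and emptied cavities.

Plot log burden against dose, and select the lowest tolerated dose near the plateau, if one is reached. Treat size and weight as secondary. How far they understate efficacy is not established, so compare the curves and verify the scoring manually at every dose.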